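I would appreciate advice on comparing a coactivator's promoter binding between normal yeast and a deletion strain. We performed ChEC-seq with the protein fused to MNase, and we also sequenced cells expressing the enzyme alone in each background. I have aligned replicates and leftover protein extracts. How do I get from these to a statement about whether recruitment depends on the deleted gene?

Most people would first divide by the matched enzyme-only sample. However, a deletion can alter that control's expression and cleavage, producing false differences that survive depth scaling. Blot your extracts and overlay the scaled control tracks. If either differs by genotype, use transcription end sites as the reference, provided they stay accessible and your protein doesn't bind there. For every gene, divide the 500 bp upstream signal by the same library's signal in 500 bp centered on the end site. Compare the log2 ratios between strains, and score the enzyme-only samples separately as negative controls.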